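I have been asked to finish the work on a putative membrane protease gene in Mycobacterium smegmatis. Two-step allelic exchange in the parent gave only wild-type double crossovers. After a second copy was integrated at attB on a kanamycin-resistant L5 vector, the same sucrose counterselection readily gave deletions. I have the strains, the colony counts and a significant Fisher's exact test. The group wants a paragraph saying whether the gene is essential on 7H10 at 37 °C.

What do these counts measure? To be counted, a mutant had to arise, compete with wild-type siblings and survive sucrose. The extra copy could help at those stages without being needed for ordinary growth. Fisher's test tells me only that recovery differs. I don't know how often this misleads, but I can check this gene by taking the extra copy away.

1. I will confirm that the native locus is deleted in my merodiploid-derived strain, leaving the attB copy as the only intact one.
2. I will split one batch of its competent cells. Half gets an empty hygromycin-resistant L5 vector, which can replace the resident vector. Half gets an equal amount of that vector carrying the gene, to show that swapping works.
3. I will plate on 7H10 at 37 °C with hygromycin alone, since kanamycin would select for keeping the gene. The plates must stay in long enough for slow growers.
4. I will patch for kanamycin sensitivity, because doubly resistant colonies probably retain the gene. Candidate nulls need PCR and a Southern blot showing no intact copy anywhere.
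5. I will compare verified swaps per microgram of DNA.

Similar yields would mean that the gene is dispensable here, and I would already have the null. I would passage it without antibiotic, screen for vector loss, measure its growth and complement any phenotype.

If only the gene-carrying vector swaps in, essentiality is well supported, and regulated depletion can corroborate it. Very rare nulls would need sequencing for suppressors. If neither vector swaps in, the test is uninformative, and I will use depletion if the resident copy cannot be exchanged.

Today's paragraph will give the counts and say: "We recovered the deletion only with a second copy present. This is consistent with a growth requirement, but establishing one requires removal or depletion of that copy."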